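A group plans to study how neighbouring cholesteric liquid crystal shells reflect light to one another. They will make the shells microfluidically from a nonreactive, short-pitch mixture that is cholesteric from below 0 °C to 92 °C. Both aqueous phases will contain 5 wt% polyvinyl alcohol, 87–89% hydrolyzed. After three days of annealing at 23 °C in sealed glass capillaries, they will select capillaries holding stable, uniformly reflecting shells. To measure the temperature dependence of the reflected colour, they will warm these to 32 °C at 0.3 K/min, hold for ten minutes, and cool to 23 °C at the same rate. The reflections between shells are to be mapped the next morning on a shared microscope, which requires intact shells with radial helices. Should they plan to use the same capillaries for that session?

A radial helix depends on the molecules lying flat against both aqueous interfaces, so I care about anything in a nine-degree excursion that could change that anchoring or break a shell. Alignment can change near the clearing point, where liquid crystalline order weakens sharply. At 32 °C, however, this mixture is still 60 degrees below clearing, and it crosses no transition in either direction. Being nonreactive, it also cannot polymerize and lock in its warm structure.

Could the polyvinyl alcohol respond even if the liquid crystal does not? Grades with much residual acetate can separate from water on mild warming, which would disturb the layer protecting the shells. The 87–89% hydrolyzed grade remains comfortably soluble at 32 °C. Its concentration is also the same inside and outside, and the seals prevent evaporation, so I see little osmotic drive to swell or shrink the cores overnight.

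Thermal expansion is small too. The water will gain about a quarter of a percent in volume and the liquid crystal less than one percent, which a fluid shell accommodates by flowing. The pitch may shift, but each ramp takes half an hour, and these interfaces let the molecules rotate within their plane, so the helix can wind and unwind while its axis stays radial. Any slight lag has the whole night to relax.

That leaves ordinary ageing, in which a density mismatch moves the core off centre and thins one side of the shell. A few shells might burst on any night. These, though, will have been selected for stability after three days, and seventy minutes of mild warmth adds little to that history. Reserving separate capillaries would use more good samples and lose the chance to compare colour and mutual reflections in the same shells.

I am fairly confident that the shells will come through intact and radially aligned, and any exceptions will be evident in the mapping images themselves. They should plan to use the same capillaries.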